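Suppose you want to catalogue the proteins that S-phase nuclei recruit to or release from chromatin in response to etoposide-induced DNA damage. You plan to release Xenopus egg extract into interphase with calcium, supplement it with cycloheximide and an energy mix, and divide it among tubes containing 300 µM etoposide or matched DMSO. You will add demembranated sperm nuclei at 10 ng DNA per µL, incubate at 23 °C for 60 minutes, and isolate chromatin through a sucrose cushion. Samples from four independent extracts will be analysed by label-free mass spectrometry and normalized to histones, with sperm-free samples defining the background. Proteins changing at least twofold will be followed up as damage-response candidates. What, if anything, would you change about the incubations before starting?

Follow the sperm from the moment they enter the tube. They arrive as compact chromatin without envelopes. They must exchange their packaging proteins, decondense, license origins and assemble nuclei capable of import before replication begins, usually after about half an hour. In your plan, etoposide is present throughout that preparation.

Several ingredients look harmless. Cycloheximide blocks translation, but the extract has stockpiled replication and repair proteins, and preventing cyclin synthesis keeps it in interphase. The DNA concentration corresponds to about 3,000 nuclei per microlitre, a reasonable load. Calcium and the energy mix are shared before splitting. DMSO can impair nuclear assembly, but a small, matched amount should be tolerable.

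Etoposide needs more thought. It produces breaks by trapping topoisomerase II on DNA, and in doing so it also takes that enzyme away from its work in organizing sperm chromatin. At 300 µM from the outset, it could disturb nuclear formation, although results on this differ between labs. Even if the nuclei assemble normally, early damage can activate a checkpoint that suppresses origin firing.

At 60 minutes, you could then be comparing replicating control nuclei with treated nuclei that never properly entered S phase. Polymerases, PCNA and many imported proteins might appear to have been released when they had simply never loaded. Those differences could easily exceed twofold.

Would the controls reveal this? Histone normalization corrects for chromatin recovery, but not for replication stage. Sperm-free samples identify material that pellets without chromatin, and four extracts could reproduce the same misleading difference four times. Lowering the dose would weaken the damage along with the unwanted effect, so timing is the better thing to adjust.

I would assemble the nuclei in one drug-free reaction per extract, split it in early S phase at about 35 to 40 minutes, and only then add etoposide or DMSO, harvesting both 20 minutes later. Use a small aliquot with fluorescent dUTP to confirm that each extract has formed rounded, replicating nuclei by the split. I am quite confident this better matches your question, although how badly the original schedule would delay S phase remains uncertain.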